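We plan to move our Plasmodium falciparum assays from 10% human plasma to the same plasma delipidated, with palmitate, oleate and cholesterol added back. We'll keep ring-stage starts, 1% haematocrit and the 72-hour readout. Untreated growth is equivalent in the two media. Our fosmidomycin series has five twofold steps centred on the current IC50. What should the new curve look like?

Your evidence that the media match comes from cells whose own production line is running. A reserve supply is invisible under those conditions and matters only when production fails, at which point it hides part of the failure. Nuclear lamins illustrate this: a lipid anchor can keep a poorly assembling mutant at the nuclear rim, and the defect becomes obvious once the anchor goes.

For you, the failing process is isoprenoid synthesis, and the reserve is external prenols, which the parasite phosphorylates and attaches to proteins. Extraction depletes them, and none of your supplements replaces them. The curve will move toward lower doses, and your narrow series will probably miss its upper plateau.

Even at 10%, plasma carries enough of this material, most likely geranylgeraniol, to weaken fosmidomycin. Plan on an IC50 about threefold lower, though the evidence for that size is limited. Pilot nine twofold concentrations centred on a third of the old value, run whole plasma from the same donor alongside, and adjust until both plateaus appear. Report the result as specific to that medium, because delipidated plasma, like lipid-rich albumin, still allows some salvage.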